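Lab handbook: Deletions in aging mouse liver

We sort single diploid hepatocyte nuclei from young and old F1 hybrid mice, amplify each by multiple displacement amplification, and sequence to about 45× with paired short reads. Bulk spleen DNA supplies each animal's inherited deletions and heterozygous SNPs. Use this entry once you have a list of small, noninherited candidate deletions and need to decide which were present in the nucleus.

1. Phase each candidate using at least two supporting reads that also cover a heterozygous SNP.
2. Allow one reference-looking read on the deletion haplotype. Mismapping and mis-clipping disguise deletion reads, so allowing none loses roughly 30% of real events.
3. Reject any support on the other haplotype, because a real event occupies one copy.
4. Calibrate each nucleus, because tolerance admits chimeras. Divide candidates with c supporting reads by positions with c phaseable reads, and fit this rate as T(c) = k1 + k2·exp(−k3(c−2)), with nonnegative parameters.
5. Use the lowest support cutoff where the exponential error term contributes under 10% of T, summing upward.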